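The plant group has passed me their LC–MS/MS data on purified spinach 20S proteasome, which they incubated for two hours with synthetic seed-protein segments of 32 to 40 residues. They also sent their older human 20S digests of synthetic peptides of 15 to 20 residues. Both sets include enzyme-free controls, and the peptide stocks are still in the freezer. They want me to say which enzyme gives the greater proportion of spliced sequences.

My first concern is that species and substrate length change together. Identical enzymes would probably make spinach look worse here. Longer peptides allow more pairings, yet they mostly add internal products, of which only about 13% are spliced. Products retaining an end are nearer 50% and dominate short-substrate digests.

Before counting, I will subtract the controls and run the frozen stocks undigested to look for deletions and other faulty chains. Once cut, these can pass for spliced products that no control contains, so anything sharing their junctions goes.

Then I will mark products containing the first or last substrate residue, in either partner, as terminal, and flag uncertain mappings. For each substrate I need the terminal fraction w and the spliced fractions T and I of terminal and internal products. The total is wT + (1 − w)I. If only w differs, I have no evidence of a species effect.

Those typical percentages may not hold for plants, and the sequences differ too. I will request digests of shared, independently resynthesized long substrates with both enzymes, which can also confirm key products.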